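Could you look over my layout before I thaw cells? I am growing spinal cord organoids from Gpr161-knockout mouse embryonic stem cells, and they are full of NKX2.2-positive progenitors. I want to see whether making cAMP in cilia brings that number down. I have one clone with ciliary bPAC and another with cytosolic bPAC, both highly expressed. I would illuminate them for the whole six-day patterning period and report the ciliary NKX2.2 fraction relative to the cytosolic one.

Change your denominator, because the cytosolic clone may be rescued too, making a real effect look like none. In human forebrain organoids lacking GPR161, sustained cAMP suppresses ventral fate from either compartment, as does forskolin. Whether mouse spinal tissue follows suit is uncertain, so pilot continuous 500 nM forskolin on your parental knockout. If NKX2.2 falls, plan for cytosolic rescue. Either way, treat that clone as an active treatment until you show otherwise at this expression level over six days. Calculate dark minus lit NKX2.2 fractions for each clone, compare those changes, and include illuminated knockouts without bPAC.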